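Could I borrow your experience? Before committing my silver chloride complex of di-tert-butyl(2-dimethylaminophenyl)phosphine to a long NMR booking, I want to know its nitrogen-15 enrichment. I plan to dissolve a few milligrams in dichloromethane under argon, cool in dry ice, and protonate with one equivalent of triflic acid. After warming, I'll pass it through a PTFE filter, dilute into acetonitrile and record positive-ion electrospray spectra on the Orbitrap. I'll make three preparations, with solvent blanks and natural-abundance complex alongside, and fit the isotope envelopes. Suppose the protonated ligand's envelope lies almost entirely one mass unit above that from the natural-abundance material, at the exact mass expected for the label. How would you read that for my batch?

A shift of one mass unit has several possible causes, so I would start with the arithmetic. The protonated ligand, C16H29NP+, should appear near m/z 266.203, and its nitrogen-15 form near 267.200. Carbon-13 substitution would give about 267.207, and deuterium about 267.209. Those alternatives are more than 20 ppm away, comfortably distinguishable on a calibrated Orbitrap. Oxidation adds sixteen units, and silver-containing ions lie much higher with a characteristic doublet, so neither would imitate your result.

Next I ask whether the preparation could change the isotope ratio while leaving the controls looking normal. Triflic acid may release the ligand and precipitate silver chloride, so the ion measured is no longer the intact complex. However, its only nitrogen is covalently bound to the ring and two methyl groups. Protonation will not exchange it, and neither will acetonitrile. Incomplete release or loss on the filter would reduce the signal without meaningfully favoring either isotope.

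Could the signal come from free ligand rather than the complex? It could in part, but leftover ligand would come from the same labeled synthesis and have the same enrichment. It would mislead only if materials of different isotopic origin had been mixed, and nothing here suggests that. Carryover should appear in the blanks, and contamination with the natural-abundance sample would lower the apparent enrichment. An Orbitrap can underreport very weak peaks, which matters for distinguishing, say, 98 from 99 percent, but is very unlikely to make a poorly labeled batch look almost fully labeled.

I would read the result as showing that your batch is highly enriched in nitrogen-15, at approximately the fitted value, and I would be quite confident of that. It speaks to enrichment rather than chemical purity, but enrichment is what you asked about. Go ahead as planned and, given that spectrum, book the NMR time.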